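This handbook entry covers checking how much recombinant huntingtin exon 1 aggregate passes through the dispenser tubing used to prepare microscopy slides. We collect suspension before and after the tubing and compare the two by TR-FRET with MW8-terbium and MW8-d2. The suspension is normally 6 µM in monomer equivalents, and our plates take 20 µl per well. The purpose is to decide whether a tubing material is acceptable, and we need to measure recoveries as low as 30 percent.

Assay the input at about 600 nM in the well, and dilute the output by the same factor. The customary low nanomolar dilution, meant to avoid antigen excess, would make both look blank. This assay detects aggregates only above roughly 40 nM and covers about two log units.

1. Check the margin by multiplying the input concentration by the lowest recovery of interest. Here, 600 nM × 0.3 gives 180 nM. This must be several times the detection limit, or a partial loss could look like a total one.
2. Prepare 3.3 ng MW8-terbium and 33 ng MW8-d2 in 10 µl per well. These amounts are the 1 ng and 10 ng of a 6 µl well multiplied by 20/6, which preserves the antibody concentrations.
3. Titrate each new aggregate lot twofold from a few micromolar to about 20 nM, because the quoted limit has little evidence behind it and can shift with labeling, reader and aggregate structure. Take your limit as the concentration giving the blank mean plus three standard deviations. Confirm that 600 nM lies high in the proportional region. Use more sample if the signal is near blank, and suspect antigen excess if dilution raises it.
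4. Resuspend both samples, since aggregates settle, and dilute them fivefold in buffer containing albumin and Tween-20. Combine 10 µl with the antibody mix, incubate for one hour at room temperature and read at 665 and 615 nm.
5. Include uncleaved fusion protein and cleaved Q16. Low signals from these support the conclusion that you are measuring aggregates.
6. Divide the blank-subtracted 665/615 ratio of the output by that of the input. This gives recovery only when both lie in the proportional region.
7. Send samples that cannot stay well above the limit for washed electrochemiluminescence, which detects picomolar aggregate with the same pair. Dilute them below about 1 nM, because unaggregated protein can register above that.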